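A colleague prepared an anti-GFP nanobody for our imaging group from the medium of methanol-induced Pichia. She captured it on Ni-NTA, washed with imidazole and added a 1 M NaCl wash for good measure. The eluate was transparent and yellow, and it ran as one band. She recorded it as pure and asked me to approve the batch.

Yellow eluates with clean gels arise when Pichia pigment binds the secreted protein and accompanies it through salt and imidazole washes. Before approval, she should remove the imidazole and rebind a portion, wash with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), rinse with 30 of buffer alone, and elute. This should strip the color with little loss, whereas Triton X-100 would leave it. Experience is limited to a few nanobodies, so she should confirm recovery, GFP binding and the absence of absorbance at 350–500 nm.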